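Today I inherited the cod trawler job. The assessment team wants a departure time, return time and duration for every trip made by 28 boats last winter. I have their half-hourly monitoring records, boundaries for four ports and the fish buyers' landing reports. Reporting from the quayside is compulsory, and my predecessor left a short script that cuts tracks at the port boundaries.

I cannot assume compulsory means complete. If something like an eighth of trips lack a quayside endpoint, that script will fuse or mistime them, and merely flagging gaps leaves me without answers.

I need to ask whether each silence could hold a visit. I will take its length minus (distance in + distance out)/transit speed, and split where an inbound boat resurfaces outbound with enough time over to stop. Each port gets thresholds tuned on known trips, with buyers' reports as corroboration. Then I will project the neighbouring fixes to the dock, using distance over speed, to time arrival and departure.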